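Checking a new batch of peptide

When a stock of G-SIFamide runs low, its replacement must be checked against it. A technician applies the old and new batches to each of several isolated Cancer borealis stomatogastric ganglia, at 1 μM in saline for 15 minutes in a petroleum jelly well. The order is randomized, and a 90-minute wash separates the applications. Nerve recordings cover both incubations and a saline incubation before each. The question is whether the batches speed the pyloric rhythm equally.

A comparison within each ganglion suits this task. Repeated applications of G-SIFamide become misleading when the peptide has been given in hemolymph, or at 10 μM in saline, and the outcome is gastric mill activation, which then stays depressed for hours. Here the dose is 1 μM in saline, which causes no detectable desensitization, and the outcome is pyloric. Both applications can therefore be used.

Measure mean pyloric frequency over the same window in every incubation, and subtract the frequency in the preceding saline incubation. For each ganglion, calculate d as the increase with the new batch minus the increase with the old. Report the mean of d with its 95% confidence interval, mean ± t × s/√n, where s is the standard deviation of d, n is the number of ganglia, and t has n − 1 degrees of freedom.

Confirm that the saline incubations were handled identically, since a static well can warm by a few degrees. Accept the new batch if the whole interval lies within a tolerance chosen beforehand.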